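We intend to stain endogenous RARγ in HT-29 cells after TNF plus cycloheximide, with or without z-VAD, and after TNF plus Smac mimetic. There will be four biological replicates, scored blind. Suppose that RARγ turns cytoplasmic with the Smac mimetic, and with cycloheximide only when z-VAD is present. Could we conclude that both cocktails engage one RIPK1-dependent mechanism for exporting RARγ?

Your argument runs from a shared appearance to a shared pathway, with only one protein in view. Dying cells can release a nuclear protein selectively or indiscriminately, and a drug that changes how they die may affect either process. Dependence on z-VAD could thus lead you to assign RARγ a regulator that it doesn't have, and blinding won't prevent that.

In fact, the same shift conceals two patterns. The paralog RARα holds its place under TNF plus Smac mimetic, but comes out with RARγ under TNF, cycloheximide and z-VAD, by an unknown route.

So image RARα in every arm, with the same cells, staining and times, before membranes rupture. Wherever both move, report that release isn't specific to RARγ. Where RARγ alone moves, test single ingredients, then inhibitors and genetics. Expect those to point towards cIAP inhibition rather than RIPK1 kinase activity.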